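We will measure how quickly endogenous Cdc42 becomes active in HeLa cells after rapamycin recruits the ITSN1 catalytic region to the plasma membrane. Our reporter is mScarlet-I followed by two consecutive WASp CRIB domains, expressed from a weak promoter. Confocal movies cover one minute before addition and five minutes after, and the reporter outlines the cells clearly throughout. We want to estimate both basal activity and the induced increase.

A quick analysis would score the initial outline as basal Cdc42 activity and could understate the induction. Directly repeated WASp CRIB domains occupy the membrane before stimulation, even with a weak promoter, probably leaving less room for relocation. The evidence is qualitative and rests on one construct, so we will check our own baseline first.

1. We will build dimericTomato–CRIB and CRIB–mScarlet-I–CRIB, which partly prevent prelocalization, plus a single-domain reference.
2. We will image these and the existing reporter at low expression in untreated cells, beside free fluorescent protein. Any design with a strong rim will be excluded.
3. We will repeat the rapamycin movies and calculate cytosolic depletion as 100 × (1 − after/before), using background-corrected intensities. We expect roughly 15% for one domain, 20% for the sandwich and 30% for the dimer.
4. We will require a rising membrane-to-cytosol ratio, with a membrane marker excluding shape changes.
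5. We will assess specificity by recruiting Rac and Rho activators and testing binding to nuclear-anchored active GTPases.

Kinetics will come from the most responsive design that passes. The original outline will not be reported as basal activity.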